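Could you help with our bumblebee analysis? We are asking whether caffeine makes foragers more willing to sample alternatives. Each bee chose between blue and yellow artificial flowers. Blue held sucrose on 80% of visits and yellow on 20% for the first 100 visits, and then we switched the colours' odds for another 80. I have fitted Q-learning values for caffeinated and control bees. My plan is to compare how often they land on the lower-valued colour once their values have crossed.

Once the values cross, your measure essentially counts landings on blue. A bee with a stronger blue habit will look like a keener sampler, and that pull may persist for dozens of visits beyond the crossover. I would proceed this way.

First, confirm that each bee preferred blue, and compare lower-valued landings during the plateau before the switch. If caffeine makes choices generally more random, it should show there as well.

Next, separate the later visits into those where blue was valued lower beforehand and those where yellow was. Give the lower-valued landing rate and visit count for each. Extra blue landings alone, especially through runs of empty flowers, suggest habit or slow relearning.

Then give each colour a trace, initially zero, updated as H ← H + η(c − H), where c is 1 for the visited colour and 0 otherwise. Fit every visit with P(blue) = logistic(βΔQ + κΔH), taking blue minus yellow and leaving η free. Cross-validate hierarchical models in which caffeine changes habit (κ), choice consistency (β) or learning rates.

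This approach is unvalidated, so simulate bees differing only in κ, then only in β. If your analysis confuses them, report both explanations.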